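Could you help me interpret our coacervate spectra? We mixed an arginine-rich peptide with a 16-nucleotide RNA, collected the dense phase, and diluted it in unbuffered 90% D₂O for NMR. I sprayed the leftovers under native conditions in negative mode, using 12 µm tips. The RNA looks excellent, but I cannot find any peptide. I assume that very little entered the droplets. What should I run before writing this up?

First repeat the preparation in H₂O, matching concentration and tip size. D₂O can wipe out a peptide's negative-ion signal while sparing RNA, apparently by spreading it over sodium adducts, so your droplets may contain plenty.

Record both polarities for each solvent without retuning, and replicate. Divide the strongest peptide peak's signal-to-noise in H₂O by that in D₂O. A much larger quotient in negative mode, with extra adducts, implicates the solvent. Few mixtures have been characterized, so this check matters.

For partial recovery, use 1 µm tips, ammonium acetate or in-source activation. Measure composition by quantitative NMR.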